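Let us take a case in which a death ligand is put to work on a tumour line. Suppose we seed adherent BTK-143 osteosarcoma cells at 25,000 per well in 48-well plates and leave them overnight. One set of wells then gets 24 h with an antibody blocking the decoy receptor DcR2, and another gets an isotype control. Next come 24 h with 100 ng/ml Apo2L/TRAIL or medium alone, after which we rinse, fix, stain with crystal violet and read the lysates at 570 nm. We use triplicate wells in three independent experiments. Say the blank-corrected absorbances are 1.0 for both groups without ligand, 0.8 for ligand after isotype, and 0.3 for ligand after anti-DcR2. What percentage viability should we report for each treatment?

Crystal violet stains the cells that remain attached to the plate. Cells killed by Apo2L/TRAIL round up, detach and are lost in the rinse, so the blank-corrected absorbance serves as a measure of the surviving population. To turn it into a percentage, we divide the reading for each ligand-treated group by the reading for wells that received the same antibody without ligand.

Before doing so, we should ask whether the blocking antibody could itself have reduced the number of attached cells, by killing them, slowing their growth or loosening their grip on the plastic. If it had, some of the apparent sensitisation would be an effect of the antibody alone. We would then see a lower absorbance in the anti-DcR2 wells that received only medium. Both groups without ligand read 1.0, however, and they went through the same incubation and rinsing as the treated wells. The antibody alone therefore accounts for none of the difference.

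For ligand after isotype control, we have 0.8 divided by 1.0, or 80%. For ligand after anti-DcR2, we have 0.3 divided by 1.0, or 30%. The loss caused by the ligand thus rises from 20% to 70%, which is what we would expect if DcR2 normally protects these cells by limiting signalling through the death receptors DR4 and DR5.

We average the triplicate wells and calculate these percentages within each experiment, then give the mean and standard deviation across the three independent experiments. Relative to the matched controls, we report 100% viability for both groups without ligand, 80% for Apo2L/TRAIL after isotype control, and 30% for Apo2L/TRAIL after DcR2 blockade.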